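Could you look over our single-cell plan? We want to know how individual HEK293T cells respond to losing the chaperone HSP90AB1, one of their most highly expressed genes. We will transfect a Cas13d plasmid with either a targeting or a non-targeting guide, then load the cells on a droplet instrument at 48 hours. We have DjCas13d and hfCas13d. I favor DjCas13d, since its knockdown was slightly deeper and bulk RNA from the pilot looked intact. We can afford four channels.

A hasty analysis could report a new stress state that the enzyme itself created. Binding a target activates Cas13d to cut bystander RNAs, and a transcript this abundant activates a lot of enzyme. DjCas13d can then push hundreds of genes up or down while rRNA looks intact. Your non-targeting cells contain inactive enzyme, so they cannot correct for this.

Switch to hfCas13d, which usually gives similar knockdown with far fewer changes. If depletion falls short, try other guides.

Before booking the instrument, co-express an untargeted fluorescent reporter. At 24 to 48 hours, divide its signal with the targeting guide by its signal with the non-targeting guide, separately for each enzyme. A ratio repeatedly below one suggests bystander cutting, though a normal ratio cannot exclude it.

Give two channels to hfCas13d with the targeting guide and two to its non-targeting control. Afterwards, check whether reporter or Cas13d transcripts fell, and confirm key hits without Cas13. Labs disagree about these enzymes, so run the reporter check on your own cells.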